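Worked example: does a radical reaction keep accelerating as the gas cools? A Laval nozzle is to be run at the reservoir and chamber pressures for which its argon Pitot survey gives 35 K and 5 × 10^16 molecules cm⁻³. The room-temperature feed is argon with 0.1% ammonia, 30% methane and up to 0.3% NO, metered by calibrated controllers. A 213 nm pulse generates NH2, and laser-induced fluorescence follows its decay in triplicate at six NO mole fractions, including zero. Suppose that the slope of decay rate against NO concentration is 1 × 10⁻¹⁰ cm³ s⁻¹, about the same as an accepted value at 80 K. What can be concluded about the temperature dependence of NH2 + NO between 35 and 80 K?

A Laval nozzle cools gas by converting thermal energy into directed motion. The temperature reached depends on the nozzle's shape and the gas's heat capacity ratio, so a Pitot calibration applies only to the composition surveyed. Traces of ammonia and NO hardly matter, but 30% methane is a major part of the carrier. Its rotations store energy that argon cannot, lowering the ratio from 1.67 to about 1.5.

Cooling argon from room temperature to 35 K corresponds to about Mach 4.7. Expanding the mixture through the same area ratio or pressure ratio gives, as a rough estimate, 50–60 K. The density also changes, plausibly falling by 10–30%, so NO concentrations calculated from mole fractions and the argon density are wrong, and the slope inherits that error. Because the contour and pressures no longer suit the gas, temperature and density will probably vary along the flow as well. Triplicates and the zero-NO point cannot correct this, since all share the same mixture, and the plot may still look convincingly straight.

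The agreement with the 80 K value therefore does not show that the rate coefficient levels off between 35 and 80 K. The gas never reached 35 K, and a modest increase over the smaller interval could be hidden by the concentration error. Reduce methane to around a percent or use a nozzle designed for the mixture, repeat the Pitot survey with the actual feed, and then remeasure the decays.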